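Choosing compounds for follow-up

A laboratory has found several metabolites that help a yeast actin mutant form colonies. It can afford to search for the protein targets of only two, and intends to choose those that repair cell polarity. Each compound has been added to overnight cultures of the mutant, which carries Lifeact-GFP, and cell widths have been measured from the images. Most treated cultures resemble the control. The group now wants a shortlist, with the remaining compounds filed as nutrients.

A shortlist drawn from these images could discard the best candidates. Lifeact changes actin dynamics and can itself move a mutant towards normal shape. Control and treated cells then both start partly corrected, and the difference between them shrinks. Dispersed patches offer no reassurance, since shape can improve while patches stay abnormal.

1. Begin with the untagged mutant. Stain with calcofluor and record width at the septum, septum curvature, septum number and staining intensity separately. Confirm that each compound improves growth in these cultures, because a benefit on plates may vanish in liquid.

2. Image mutant and wild type, tagged and untagged, treated and untreated. This comparison matters most, and growth curves cannot replace it. If the untreated mutant looks more normal when tagged, the reporter is suppressing its defect.

3. Within each biological replicate, calculate R = untreated width − treated width, then M = R(untagged) − R(tagged). Report mean M with a confidence interval. If the tag changes baseline or response, rank compounds using untagged cells and view actin with phalloidin.

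4. Where a degrading enzyme is known, delete it and measure growth over twofold dilutions. Needing more compound points to useful breakdown products. Stronger rescue points to the intact molecule. An unchanged response settles nothing, as other routes may suffice.

5. Image the deletion background at an effective dose, since a shape effect may appear only when breakdown is impaired. Include untreated double mutants, because the deletion itself may improve shape.

6. Supply the breakdown products and, separately, delete the importer. A molecule acting intact inside cells should outperform its products and fail without uptake.

Favour compounds that correct untagged cells and pass the last test. Masking has support from just one fission yeast mutant given glutathione, without demonstrated patch recovery. If plainly defective untagged cells grow better but stay misshapen, the reporter does not explain that negative result.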